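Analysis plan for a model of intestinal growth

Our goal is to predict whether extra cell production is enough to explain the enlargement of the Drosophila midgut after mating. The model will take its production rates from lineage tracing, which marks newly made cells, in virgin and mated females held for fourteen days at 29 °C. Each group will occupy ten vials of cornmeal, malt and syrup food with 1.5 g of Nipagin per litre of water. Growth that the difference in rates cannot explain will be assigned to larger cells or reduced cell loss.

The virgin rate will be checked before fitting, since any inflation of it would shift growth toward the other explanations without necessarily spoiling the fit. On one facility's preserved food of this type, virgin Drosophila females' vials repeatedly become coated with a mucous film. The coating probably accelerates renewal, though it has not been shown to mask a mating response.

We will inspect all twenty vials each day and enter their surface condition beside the tracing data. If none develops film, the rates will enter the model directly.

If film develops, both groups will be traced in parallel on the current food and on a candidate containing 3 g of Nipagin per litre of water. Solvent will be equal, and the vial will be the unit of analysis. We will accept the candidate if it reduces film and virgin labelling without altering survival, egg output or labelling in film-free mated vials. If film disappears and neither group's labelling changes, we will retain the original rates. If film remains or side effects emerge, we will try standard food renewed every one or two days and reassess.

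Wherever film affects only virgins, we will repeat the comparison on film-free food before fitting the model.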